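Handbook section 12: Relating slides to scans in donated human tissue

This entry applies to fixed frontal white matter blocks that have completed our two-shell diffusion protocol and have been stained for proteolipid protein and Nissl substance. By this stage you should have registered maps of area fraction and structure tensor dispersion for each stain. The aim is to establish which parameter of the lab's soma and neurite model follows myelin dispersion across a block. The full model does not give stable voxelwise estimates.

1. Correlate the four maps, because myelin often thins where fibres disperse.
2. Calculate l=0 and l=2 per shell. Lower axon fraction and higher dispersion both reduce l=2, so telling them apart rests on l=0, which dispersion preserves.
3. Always enter all four centred metrics together, with an intercept. This is the decisive step. Fitted alone, dispersion can absorb enough of density's l=0 shift to be confidently misread as extra-axonal space replacing axons.
4. Form Δy = βδ, with δ the metric's 0.1th to 99.9th percentile range. Bootstrap voxels for covariance C so that noisy measures count less.
5. Perturb about 20,000 prior samples to learn derivative means μ and covariances Σ at baseline. Swap fractions pairwise to keep their sum at one.
6. Rank candidates by N(Δy; aμ, a²Σ + C), integrated over a and normalised, since the change's size and sign are unknown.
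7. Inspect chi-squared distances and compare with single-metric fits, because something always wins and this procedure is only lightly validated. It cannot adjust for unmyelinated axons.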